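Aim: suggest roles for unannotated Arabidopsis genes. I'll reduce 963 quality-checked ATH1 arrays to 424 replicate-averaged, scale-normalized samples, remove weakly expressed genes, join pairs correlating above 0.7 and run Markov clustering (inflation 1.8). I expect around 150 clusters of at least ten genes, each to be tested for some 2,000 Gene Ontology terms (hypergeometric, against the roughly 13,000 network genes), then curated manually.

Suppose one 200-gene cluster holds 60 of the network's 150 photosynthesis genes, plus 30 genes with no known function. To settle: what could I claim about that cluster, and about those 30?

Let's start with what chance would give us. A random 200-gene set should contain 200 × 150 / 13,000, or about 2.3, photosynthesis genes. We have 60, a 26-fold enrichment.

Could searching so many terms produce that in arbitrary groups? We run about 150 × 2,000, or 300,000, tests, so the best chance result might reach a p-value of roughly 10⁻⁵ or 10⁻⁶. Ours is roughly 10⁻⁷⁰, and Bonferroni correction removes fewer than six orders of magnitude. Overlapping terms only make that correction conservative, and we have used the right background. The search matters for marginal clusters, but cannot explain this one.

Next we should ask how specific the shared expression is. Across diverse samples, green tissue and light drive many genes together, including those for pigment synthesis, plastid ribosomes and other leaf functions. That leaves the enrichment intact but limits what we infer about any single member. The 60 make up only 35% of the 170 characterized genes, so the other 110 will help us choose the label.

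We can therefore claim a coexpression module strongly enriched for photosynthesis, containing 40% of the network's photosynthesis genes. The 30 unknowns are good candidates for roles in photosynthesis or supporting chloroplast processes, which is the kind of suggestion we set out to make, although their functions and any shared regulator remain unproven. We would rank them by correlation with the 60 and by predicted chloroplast transit peptides, then test the best by localization and chlorophyll fluorescence in mutants.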